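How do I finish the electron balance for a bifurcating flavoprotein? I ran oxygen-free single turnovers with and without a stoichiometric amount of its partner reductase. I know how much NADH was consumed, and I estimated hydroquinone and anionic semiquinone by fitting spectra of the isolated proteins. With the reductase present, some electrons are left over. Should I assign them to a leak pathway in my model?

Those electrons may still be on the flavin. Partner binding can increase semiquinone yield yet weaken its absorbance, so your fit could create an apparent leak.

Freeze matched endpoints with and without reductase. Record nonsaturating electron paramagnetic resonance (EPR) spectra, convert double integrals using spin standards, subtract resting signals, and rebuild the balance.

Because this effect rests on one protein pair, also test it directly. Combine preformed semiquinone with reductase anaerobically and subtract the dilution-corrected individual spectra. A negative difference, with no partner reduction and an unchanged EPR count, supports optical masking.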